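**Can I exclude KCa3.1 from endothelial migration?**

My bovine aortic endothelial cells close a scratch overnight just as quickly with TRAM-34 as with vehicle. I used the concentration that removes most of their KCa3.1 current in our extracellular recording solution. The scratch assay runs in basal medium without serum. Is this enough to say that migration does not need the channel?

**Best answer:** Not yet. Even serum-free medium can sap a blocker's effect within minutes, so you may have underdosed. That is not established for every drug, so check yours.

Make several concentrations in your basal medium, going well above your present one. Sample after 15 minutes at 37°C and after a night on cells, then perfuse onto patched cells. Using drug-free medium as baseline, percentage block is 100 × (1 − remaining current / baseline current). Judge migration at a concentration whose overnight sample still blocks strongly. Until then, your negative result leaves the question open.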